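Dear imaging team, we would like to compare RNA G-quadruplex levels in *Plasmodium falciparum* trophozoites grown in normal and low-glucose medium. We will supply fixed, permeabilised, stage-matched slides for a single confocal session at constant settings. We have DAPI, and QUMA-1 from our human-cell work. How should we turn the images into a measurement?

Instrument drift between days needn't concern you, since everything shares one session.

We would look instead at the dye's change of species. A reagent that discriminates well in one material can find new partners in another, and these inflate the reading. Capsule-sugar probes for bacteria-specific B cells, for instance, also catch unrelated B cells, probably through sugar-binding receptors. Your extra contributor is DNA, which could hide a glucose effect on RNA.

Much QUMA-1 signal in fixed parasites is nuclear and DNase-sensitive, with only some RNase-sensitive, so please don't report whole-parasite intensity as RNA. Prepare three slides per condition, treated for one hour at 37°C with buffer, DNase (about 0.12 U/µl), or RNases A and T1. Stain with 1 µM QUMA-1 and DAPI. We will verify DNA loss with DAPI, measure nucleus and cytoplasm separately where possible, and count only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes.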